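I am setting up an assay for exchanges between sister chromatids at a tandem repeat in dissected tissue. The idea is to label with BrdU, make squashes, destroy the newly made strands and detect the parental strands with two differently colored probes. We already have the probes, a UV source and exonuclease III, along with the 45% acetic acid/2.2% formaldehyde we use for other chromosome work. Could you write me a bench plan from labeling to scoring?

The most important step is to make a different fixative. Within 4–5 minutes, 45% acetic acid can damage DNA enough to give hybridization without BrdU. The likely reason is that exonuclease III enters at acid-induced breaks on either strand. The resulting signal on the wrong sister could imitate or obscure an exchange.

Use **13% acetic acid/4% formaldehyde**, made from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Include 1 mM EDTA in your solutions, except for the exonuclease reaction and the rinse before it.

1. Supply BrdU for one S phase. For fly germline stem cells dividing about every 12 hours, feed for 16–18 hours. Keep some animals unlabeled.
2. Swell the tissue for 5–10 minutes in 0.5% sodium citrate.
3. Fix in the 13% mixture for 4–5 minutes.
4. Squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
5. Rehydrate and apply RNase A for 15 minutes at 37°C. Postfix in 4% formaldehyde/PBS, then dehydrate and dry again.
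6. Stain for 15 minutes in 0.5 µg/mL Hoechst 33258 and deliver 5,400 J/m² at 365 nm.
7. Rinse, then digest with 3 U/µL exonuclease III at 37°C for 15 minutes.
8. Wash, leave in 50% formamide/2× SSC for 10 minutes at room temperature, and dehydrate in cold ethanol.
9. Denature the probes alone, chill them and hybridize at 37°C for 16 hours. Wash and image.

Process the unlabeled tissue identically and examine it first. It should show essentially nothing. If it lights up, reduce the acid until it is blank and the spreads are still readable. In labeled chromosomes, the two colors should occupy opposite sisters and switch sides at an exchange.

This recipe comes from experience with fly testis rDNA and is not a proven optimum, so use that control to validate it in your tissue.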